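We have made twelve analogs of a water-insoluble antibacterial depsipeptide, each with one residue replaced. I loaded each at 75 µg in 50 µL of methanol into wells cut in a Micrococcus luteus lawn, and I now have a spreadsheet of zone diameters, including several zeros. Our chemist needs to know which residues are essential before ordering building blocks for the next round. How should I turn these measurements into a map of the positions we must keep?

Most people would rank the diameters and call a residue essential wherever its replacement gives a zero. That assumes a generous dose reveals any activity present. With a hydrophobic peptide, however, clearing can be greatest at a modest load and absent at tenfold more. One of your zeros could therefore be a potent analog, and you would be preserving a residue that you could have changed. Establish each compound's active range before drawing the map.

1. Test the parent at 0.05, 0.5, 5, 50 and 100 µg, each in 50 µL, with a methanol control. Record mass divided by volume too. Your original load was 1.5 mg/mL.
2. Fill in twofold steps around its best dose, particularly between the last dose that inhibits and the next higher one.
3. Separate the wells enough to hold the widest pilot zone with room to spare. That zone may come from the middle of the series.
4. Compare the analogs near the parent's optimum. Give every apparent failure the entire series, since a substitution may shift the range.
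5. Replate any blank 75 µg load beside an active dilution from the same tube. Clearing by the dilution alone rules out degraded stock and an unresponsive lawn.
6. Graph all doses, zeros included, and tabulate each compound's lowest active, best and highest active dose. Do not force a saturation curve through falling values.

Mark a position as provisionally essential only if its replacement abolishes inhibition throughout the series, remembering that zones also reflect movement through agar.

Where zones decline, look for precipitate and read every concentration of a broth dilution series. Continued inhibition in concentrated broth samples would suggest poor delivery in agar, although these checks are unvalidated. The effect has little documentation and no established cause, so your analogs may or may not show it.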